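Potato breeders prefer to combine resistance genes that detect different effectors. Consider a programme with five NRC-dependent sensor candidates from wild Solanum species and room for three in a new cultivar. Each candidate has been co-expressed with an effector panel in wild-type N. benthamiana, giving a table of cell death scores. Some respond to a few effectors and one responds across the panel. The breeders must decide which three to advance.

The table can guide that choice only where death depends on the effector. A sensor moved between species may activate the NRC helpers of N. benthamiana on its own, filling its row with positives. Reading that row as broad recognition promotes a gene on false grounds, while rejecting it as defective may waste real resistance. Lowering promoter strength does not reliably settle the matter. The row must be checked and, where necessary, measured again with different helpers.

First, grow wild-type and nrc2/3/4 plants and express each sensor alone in both. Sensors that are quiet and functional in wild type keep their existing scores. Death restricted to wild type implicates the endogenous helpers. Such sensors must be assayed in the knockout, because supplying another NRC does not eliminate those already present.

Second, clone the NRCs of each affected sensor's source species, and their N. benthamiana counterparts, under the 35S promoter. Test each in the knockout with and without the sensor, beginning with donor NRC2 if the sensor depends on NRC2. Retain a donor helper that produces no death in either treatment, and establish its activity with a known compatible sensor and effector. Donor helpers can themselves give effector-independent death. The mismatch is documented too narrowly to predict, so every sensor needs its own pilot.

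Third, rebuild the row. Each knockout test spot receives the sensor, the retained helper and one effector, at a starting OD600 of 0.2, and is scored at three days. Sensor plus helper serves as the negative control and the known pair plus helper as the positive. Count an effector only if it causes no death with an unrelated sensor and the same helper. Where the donor tolerates agroinfiltration, co-expressing sensor and effector in a susceptible accession offers another route.

Finally, shortlist genes whose corrected profiles complement one another, and confirm each by infecting stable transformants. A sensor may respond to several overexpressed effectors yet give no protection, so only confirmed resistance earns a place in the cultivar.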